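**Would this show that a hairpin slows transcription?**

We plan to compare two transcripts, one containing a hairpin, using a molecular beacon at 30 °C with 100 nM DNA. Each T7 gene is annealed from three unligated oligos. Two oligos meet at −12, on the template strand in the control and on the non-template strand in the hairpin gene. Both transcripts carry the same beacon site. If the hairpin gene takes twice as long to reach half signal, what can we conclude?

**Best answer**

Your genes differ in construction as well as in what they encode: the enzyme's recognition site is interrupted on opposite strands. A protein need not depend equally on the two sides of a duplex, so identical sequences can perform differently according to where the backbone is broken.

Here that difference works against the hairpin gene. You could see the whole delay with a harmless hairpin, and wrongly report pausing.

In a T7 promoter nicked at −12, a template nick performs close to an intact promoter, whereas a non-template nick roughly doubles response times at 30 °C. Weaker polymerase binding may be the reason, though that is unproven.

Rebuild the hairpin gene with a continuous non-template strand and its junction on the template strand, like the control. Run both at 100 nM with one enzyme batch, and compare early slopes. Only a difference that survives this matching is worth pursuing as an effect of the hairpin.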